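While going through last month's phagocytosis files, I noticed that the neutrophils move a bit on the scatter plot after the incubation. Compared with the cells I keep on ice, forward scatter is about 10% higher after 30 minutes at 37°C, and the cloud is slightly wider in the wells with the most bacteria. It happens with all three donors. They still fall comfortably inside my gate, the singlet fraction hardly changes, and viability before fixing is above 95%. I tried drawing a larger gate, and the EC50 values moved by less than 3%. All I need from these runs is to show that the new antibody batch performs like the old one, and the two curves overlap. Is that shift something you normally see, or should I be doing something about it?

Yes, that shift is normal, and you don't need to do anything about it. Neutrophils change shape and swell a little when warmed and activated, and cells that have taken up different numbers of bacteria spread out more, which explains the wider cloud in your highest wells.

You've already made the check that matters. A change of under 3% in EC50 with a larger gate is well within ordinary assay variation, and the steady singlet fraction and high viability argue against clumping or cell loss.

Keep your original gate, apply it identically to both batches, and note the larger-gate result in your records. The overlapping curves support your conclusion that the new batch performs like the old one.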